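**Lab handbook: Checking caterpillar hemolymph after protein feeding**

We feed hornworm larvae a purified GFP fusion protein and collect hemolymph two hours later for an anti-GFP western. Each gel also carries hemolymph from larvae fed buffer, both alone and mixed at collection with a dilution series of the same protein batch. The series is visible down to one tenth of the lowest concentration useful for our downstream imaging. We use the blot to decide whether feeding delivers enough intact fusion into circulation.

1. **Read the dilution series first.** Blank lanes are hard to interpret when screening many endogenously tagged proteins, since each may differ in secretion, tag retention and abundance. That work needs a panel of known circulating fusions to estimate how many are missed. Here the only target is already made, and its detectability in hemolymph is shown on every gel, so no such panel is needed.

2. **Handle samples and standards alike, and load equal volumes.** The detection limit applies only when both have gone through the same preparation.

3. **Inspect the unspiked buffer-fed lane.** It identifies background bands that could be mistaken for the fusion.

4. **Reject bleeds in which the gut was punctured.** Spilled gut contents could imitate uptake.

5. **Compare the full-length band with the standards.** Smaller fragments do not count, because the question concerns intact protein.

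6. **Accept a reproducible blank as insufficient delivery.** A useful concentration would have been clearly visible. Record the level at two hours as below the lowest visible standard.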